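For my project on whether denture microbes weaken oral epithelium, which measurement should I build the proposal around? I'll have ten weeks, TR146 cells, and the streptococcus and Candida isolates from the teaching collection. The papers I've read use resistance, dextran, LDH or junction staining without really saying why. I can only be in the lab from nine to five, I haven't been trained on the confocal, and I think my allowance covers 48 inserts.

Build it around 4 kDa FITC-dextran flux, which measures leakiness directly and only needs a fluorescence plate reader. TR146 cells form weak tight junctions, so resistance has little room to fall. On gut Caco-2 cells, live yeast can also raise resistance for the first few hours even as junctions open. That may not hold for TR146, but check any early rise against flux. LDH measures cell damage, while staining shows junction appearance and would cost you training time.

1. Spend weeks one to three expanding cells and choosing doses by LDH in ordinary plates. Start around 10⁵ Candida and 10⁷ streptococci per mL without antibiotics, watching for acidification.

2. Use eight inserts in weeks four and five to check that untreated layers pass far less dextran than a cell-free insert. If they don't, culture for longer.

3. Run three independent experiments of 12 inserts in weeks six to eight. Test untreated, streptococcus, Candida and both together in duplicate, plus two detergent controls and two blanks. That leaves four spares and two weeks for writing.

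4. Infect at 4 pm and wash at 10 am. Add 1 mg/mL dextran on top in phenol red-free buffer, and sample underneath after one and two hours.

Use 0.4 µm inserts, and save the medium before washing for LDH, which helps distinguish loosened cell contacts from cell death and gives you a fallback endpoint. Don't skip the wash, because acid from the streptococci dims FITC and can hide a leak.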